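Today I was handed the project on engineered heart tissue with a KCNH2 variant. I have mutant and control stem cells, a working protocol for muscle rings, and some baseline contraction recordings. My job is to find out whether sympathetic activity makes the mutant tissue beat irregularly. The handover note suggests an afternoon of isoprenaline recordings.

Neurons use KCNH2 too, so the variant might make the nerves overactive. Isoprenaline would skip that defect and could even regularize beating, falsely reassuring me.

I therefore need about twelve weeks to grow mutant sympathetic organoids and fuse them to mutant and healthy rings, alongside all-control tissues. After recording a baseline, I'll add 100 nM atropine, then 30 µM nicotine. I'll compare the standard deviation of beat intervals over the first 30 seconds, before the response can fade. If propranolol fails to prevent irregularity, I still cannot rule out the neurons.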